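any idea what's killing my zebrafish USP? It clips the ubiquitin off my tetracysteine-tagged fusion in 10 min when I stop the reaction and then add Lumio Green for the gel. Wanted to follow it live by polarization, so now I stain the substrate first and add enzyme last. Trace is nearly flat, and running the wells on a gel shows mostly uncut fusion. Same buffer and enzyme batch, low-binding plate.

My best bet is the Lumio reagent. It is FlAsH, which impairs human USP54 and may do the same to your USP. The arsenical could attack catalytic or zinc-binding cysteines, and its ethanedithiol can bind zinc too, though the mechanism is uncertain. Previously, the enzyme only met it after quenching.

Before adding more enzyme, run three 10-minute digests, staining after stopping:

- Use unstained fusion as the positive control.
- Pretreat enzyme with Lumio, then add untagged diubiquitin and check by Coomassie against untreated enzyme. Lost cleavage means the reagent inhibits.
- Try prestained, thoroughly desalted fusion. If it cuts as fast as the control, you have your fix. If not, bound dye may obstruct cleavage, so change the label or try a longer linker.

Keep the gel kit's denaturing sample buffer out of live reactions. For dependable polarization, I'd switch to a single cysteine labeled with TAMRA or fluorescein maleimide, then quench and remove the free dye. Check that labeled and unlabeled fusion are cut at similar rates.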